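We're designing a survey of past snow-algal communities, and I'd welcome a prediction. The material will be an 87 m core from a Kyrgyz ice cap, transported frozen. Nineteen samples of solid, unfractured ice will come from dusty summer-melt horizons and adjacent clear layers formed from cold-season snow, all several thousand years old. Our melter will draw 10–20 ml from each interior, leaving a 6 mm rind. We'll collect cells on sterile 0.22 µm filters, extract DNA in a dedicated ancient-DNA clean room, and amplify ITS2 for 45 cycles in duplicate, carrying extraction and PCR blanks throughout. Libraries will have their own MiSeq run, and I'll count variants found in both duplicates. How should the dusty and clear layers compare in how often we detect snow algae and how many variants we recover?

I start from the biology: snow algae multiply when there is liquid water, light and nutrients, and melting concentrates their cells alongside dust. Cold-season snow should hold mostly sparse windblown cells. If the survey missed that contrast despite clean blanks, what would have gone wrong?

I'd look first at the core surface and melter, since the blanks begin after that step and 45 cycles can amplify a few stray molecules. Contaminants in an extract could also appear in both duplicates. But solid, unfractured ice gives surface cells little route through a 6 mm rind. With the rind intact and the melter cleaned between samples, enough algal carryover to equalise the layers seems unlikely. Running sterile ice through the melter would cover that gap cheaply.

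Next I'd consider inhibitors from the dust, which could suppress the richest samples without affecting a blank. To reverse the pattern, they would have to survive purification and outweigh what is probably a large template advantage. With the sediment from just 10–20 ml, I'd expect at most an occasional weak sample, which a spiked aliquot would expose.

Finally, summer meltwater could have carried cells into the snow beneath. That would give some real positives in clear ice and blur the seasonal distinction. Yet cells tend to be retained with other particles, and the survival of distinct dust horizons argues against thorough mixing.

I therefore expect snow algae to be detected more often in the dusty layers, with more variants confirmed in both duplicates. Clear layers should more often be negative or give only a few variants, many shared with the neighbouring horizon. Requiring both duplicates will sharpen that contrast, because scarce templates drop out, so I'd describe the counts as recoverable diversity and wouldn't treat a negative as proof of absence.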